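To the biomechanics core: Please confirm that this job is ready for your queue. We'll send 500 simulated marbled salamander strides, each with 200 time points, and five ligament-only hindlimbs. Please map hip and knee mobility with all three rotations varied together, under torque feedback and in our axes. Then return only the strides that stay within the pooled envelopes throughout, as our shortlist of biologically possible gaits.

Thanks for the request. People usually worry that testing one axis at a time misses interactions, which your combined rotations avoid.

The final step, though, turns the reach of five specimens into a pass mark for the species. Small samples miss the extremes of other individuals, and protective handling may miss more. A strict cutoff then removes valid cases that lie near the edge.

Here a single time point would eliminate a stride, so the shortlist could favour restrained steps and omit the gait closest to life.

Even our best cadaver maps aren't upper bounds. Everyday salamander walking can exceed them by about 20° in hip extension, and can leave the knee envelope too, while cadaver hips can differ by more than 40°. This is thinly documented and its cause remains open.

We suggest amending the job. We'd return every stride with its greatest angular distance from the nearest sampled poses, alongside how far each cadaver exceeds the other four. Reject strides that overlap bones, disarticulate a joint or lie far beyond plausible variation. Keep the modest excesses, and rank the survivors against recordings of living salamanders.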